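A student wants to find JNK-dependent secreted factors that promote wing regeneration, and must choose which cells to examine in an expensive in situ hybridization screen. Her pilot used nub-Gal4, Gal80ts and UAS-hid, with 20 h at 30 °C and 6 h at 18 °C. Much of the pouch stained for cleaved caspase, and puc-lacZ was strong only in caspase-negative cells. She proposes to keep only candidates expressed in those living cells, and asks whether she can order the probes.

Question 1. What is the usual way to choose the cells, and why does it fail here?

The usual way is to ablate thoroughly and treat the reporter-positive cells as the whole JNK-active population. However, cells far into apoptosis lose puc-lacZ, probably as a consequence of dying. Her 20 h pulse could therefore have hidden an entire responding population, and her filter would discard any factor made only by dying cells.

Question 2. What should she do before designing the screen?

She should redraw the map with a schedule chosen to show the reporter in dying cells, even though fewer will die. First, she adds UAS-GFP to mark the driver domain through recovery. Next, she rears larvae at 18 °C, warms them to 30 °C for 6 h, and cools them to 18 °C for another 6 h before dissection. The recovery matters because the reporter rises hours later than caspase activity. She compares these discs with some fixed when heating ends, and with discs that lack hid but had the same shifts.

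Those times come from a few qualitatively assessed schedules with another driver, so she samples 0, 6, 12 and 24 h of recovery. Active caspase with baseline lacZ calls first for a longer wait. Widespread death with lacZ restricted to survivors calls for a shorter pulse. In every sample, she scores GFP, caspase and lacZ separately.

Question 3. How should the new map shape her screen?

If lacZ appears in both dying and surviving cells, as expected, both are possible sources and both belong in the screen. She should check timing for the probes too, since transcripts need not peak when β-galactosidase does. She should also avoid labeling genes in GFP-positive survivors as responses to dying neighbors, because those cells may be reacting to the Hid they made themselves.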